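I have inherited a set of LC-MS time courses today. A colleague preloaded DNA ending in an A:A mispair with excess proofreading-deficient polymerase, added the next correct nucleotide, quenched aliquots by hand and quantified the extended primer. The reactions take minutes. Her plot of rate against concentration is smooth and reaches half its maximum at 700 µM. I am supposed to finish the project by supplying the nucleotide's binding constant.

I am tempted to copy down 700 µM, since slow chemistry should let binding equilibrate. But these spectra only tell me about product. If another nucleotide binds weakly and hastens chemistry, the plot could look just as smooth with a net Kd several times lower, perhaps tenfold. That explanation rests on modelling of one polymerase with one mismatch, so I need to find out what ours does.

Above all, I need a separate binding signal. I will put a fluorophore on the fingers and check activity and fidelity. Our incoming base is correct, which helps, as incorrect ones often give no signal.

First I will stop chemistry with a dideoxy primer, with more DNA than enzyme. I would not trust a nonhydrolyzable analogue to bind normally. An equilibrium titration beginning around 1 µM, corrected for dilution and inner-filter absorption, will give me net Kd.

Then I need stopped-flow time. Keeping free magnesium steady, I will vary nucleotide, N, from tens of micromolar to several millimolar and fit kobs = kclose[N]/(Kground + [N]) + kopen. Here Kground is the dissociation constant before closure. I have two cross-checks. Release into a trap of excess unlabelled enzyme on extendable DNA should proceed at kopen, and Kground/(1 + kclose/kopen) should equal my titrated value.

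Could the blocked primer mislead me? It could, so I will rerun the series to completion with a 3′-OH primer and collect LC-MS quench points under the same conditions.

All the raw data then go into one fit by numerical integration, with constants shared between primers only if the data tolerate it. I will begin simply. Should a gap survive, extra equilibrated conformations cannot account for it, and I will try a nucleotide-activated route. I will inspect each parameter's confidence contours and calculate how much product takes that route at physiological concentrations.

My summary will distinguish ground-state Kd, net Kd and rate midpoint, with primers specified. Today, 700 µM gets recorded as Km.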